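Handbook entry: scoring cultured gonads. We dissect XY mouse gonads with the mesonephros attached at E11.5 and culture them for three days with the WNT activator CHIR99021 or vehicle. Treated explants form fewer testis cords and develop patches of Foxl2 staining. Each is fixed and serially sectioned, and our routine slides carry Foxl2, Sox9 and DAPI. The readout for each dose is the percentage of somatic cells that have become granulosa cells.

1. Stain Pax8 together with Foxl2 and Sox9, using Nr5a1 to delineate gonadal somatic tissue. Pax8-expressing supporting-like cells (SLCs) can expand and turn on Foxl2 in sex-reversing gonads, so a Foxl2-positive, Sox9-negative count can overstate differentiation even without the interstitium. This is known from Znrf3 mutants and needs checking in explants.

2. Set the Pax8 threshold from negative-control background. Mesonephric tubules only confirm that the stain worked. This step matters most, because the SLCs richest in Foxl2 have the least Pax8.

3. Record both poles, the centre and the mesonephric border separately. SLCs normally lie near the rete but appear to extend into ovarian poles, so masking the rete is insufficient.

4. Score Foxl2 cells lacking Sox9 and Pax8 as candidate granulosa cells, Foxl2/Pax8 cells as possible SLCs, and Foxl2/Sox9 cells lacking Pax8 as mixed. The names are cautious because the panel is unvalidated and no known marker cleanly separates these types.

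5. Calculate 100 × candidates / gonadal somatic cells, then repeat with all Foxl2-positive, Sox9-negative cells. The gap shows ambiguity. Even the lower figure can include faint SLCs and precursors.

6. Stain adjacent sections for Sox9/Fst or Col18a1/Sulf1, because SOX9 and FOXL2 proteins rarely coexist and can understate mixed identity.

7. Before claiming true proportions, run single-cell RNA sequencing on individual explants. Cluster them with stage-matched XX and XY controls, counting granulosa cells, SLCs and precursors separately.

8. To grade differentiation, rank genes by area under the ROC curve for control granulosa versus other XX cells. Add them sequentially to a generalised linear model, keeping those that improve cross-validated discrimination, until it plateaus at roughly 25–50 genes. Repeat for Sertoli cells among XY cells. Plot both scores for every supporting cell by cluster, since SLCs can score as granulosa.

9. Match strains, because C57BL/6J testes commit later than CD1 testes. Confirm that uncultured E14.5 wild-type testes have almost no mixed cells.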